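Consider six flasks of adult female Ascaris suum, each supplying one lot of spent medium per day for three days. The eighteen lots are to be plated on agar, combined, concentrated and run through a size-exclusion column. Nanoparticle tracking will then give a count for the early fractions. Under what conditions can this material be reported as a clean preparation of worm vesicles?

Follow the material from flask to instrument. The worms come from a gut, so their medium holds what they secrete plus any microbes that survive in culture. The column sorts by size, and mycoplasma emerge in the vesicle fractions. The tracker then records scattered light without identifying its source. Thus:

Counted particles = vesicles + any detected mycoplasma + other particles.

The size of the middle term isn't established for this work, and the total cannot reveal it. Nor can the usual checks, since mycoplasma rarely form colonies on routine agar and give no endotoxin signal. It follows that they need their own measurement, such as an enzymatic luminescence assay. Because one contaminated lot contaminates a pool, that measurement must come before mixing.

Prevention belongs in the flask. Adult Ascaris cultures require ciprofloxacin to exclude mycoplasma, a point documented only in passing. Use it with penicillin, streptomycin and amphotericin B in both the washes and the medium.

Withhold any positive lot, confirm by PCR, and repeat the treatment and testing with fresh worms. Of the eighteen lots, combine only those negative by both plate and mycoplasma assay.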